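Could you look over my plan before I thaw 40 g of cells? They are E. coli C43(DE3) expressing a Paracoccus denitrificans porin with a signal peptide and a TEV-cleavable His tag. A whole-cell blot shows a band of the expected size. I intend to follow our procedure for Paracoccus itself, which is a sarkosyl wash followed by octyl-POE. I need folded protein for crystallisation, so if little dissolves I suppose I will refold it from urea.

Thaw only a few grams for now. Success in Paracoccus does not guarantee success in E. coli, where sarkosyl may strand an otherwise extractable porin in the pellet. You could end up refolding protein that never needed it.

First, prepare total membranes and give half your usual wash, leaving the rest alone. Extract portions of both overnight at 4 °C with 1% octyl-POE, 1% SB3-14 or 5% Elugent. Spin for an hour at 100,000 × g, then blot equal membrane equivalents of all fractions, wash included.

Second, set up a small TEV digest in each promising detergent, because SB3-14 may extract well yet stop the enzyme.

Third, choose your route. This behaviour is documented only thinly, so stay with sarkosyl if your recovery is good. If unwashed membranes do better, solubilise the batch directly in a detergent that passed both tests. Follow with nickel capture, cleavage, a second nickel pass and gel filtration.

Finally, examine the product's oligomeric state and compare boiled with unheated gel samples before you consider urea.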